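Seeing large blackleg lesions on resistant canola, I would have said that the fungus had beaten the resistance gene. I could have been wrong. Some plant backgrounds weaken that gene's effect, even against isolates it recognises.

My fly reading is similar. A stock used to express a blocker in glia can stall nerve-muscle junction removal without the blocker, inflating the apparent role of glia. Neither mechanism is known, but each time the carrier shapes the score.

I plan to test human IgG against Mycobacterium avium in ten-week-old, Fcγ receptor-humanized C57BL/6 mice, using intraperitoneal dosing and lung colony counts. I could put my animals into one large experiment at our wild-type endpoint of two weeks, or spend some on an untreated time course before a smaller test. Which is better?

I too would be treating a special stock as neutral and assigning its behaviour to my treatment. My mice are the canola, and colony counts are my lesions. With M. tuberculosis, this line can inexplicably run below wild-type burdens at two weeks and recover the difference by four. I can only suspect that for M. avium, but it could make me discard useful IgG. Even matched controls wouldn't restore the lost measuring range.

I'll take the time course, comparing both strains at two, three and four weeks and choosing the earliest date with similar, easily measured burdens. If it resembles tuberculosis, I'll dose on days −1 and 10 and harvest around day 21. That should precede the anti-human response expected at four to five weeks, which I'll check in harvest sera.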